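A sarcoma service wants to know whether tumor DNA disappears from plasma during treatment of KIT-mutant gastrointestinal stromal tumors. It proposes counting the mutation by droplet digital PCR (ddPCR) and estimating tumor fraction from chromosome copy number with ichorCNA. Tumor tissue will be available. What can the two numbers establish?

Because ddPCR samples one locus and ichorCNA pools the genome, they can disagree. In RAS/BRAF-mutant colorectal liver metastases, some ddPCR-negative plasma scores above 5%. If that carries over, you could declare clearance wrongly.

Copy number signal shrinks with burden, yet scores stop near 5% in some plasma datasets, though not in many others. So locate your floor using low-burden patients and healthy donors outside your reference panel. Faint signal can also vanish, so zero never proves clearance. Test negatives well above the floor for the tissue's copy number pattern or a second mutation.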